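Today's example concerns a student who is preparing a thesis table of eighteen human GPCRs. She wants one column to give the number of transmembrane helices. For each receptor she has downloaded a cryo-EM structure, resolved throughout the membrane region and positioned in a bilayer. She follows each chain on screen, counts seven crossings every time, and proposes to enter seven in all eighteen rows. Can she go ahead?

Think about when a family's helix counts become suspect. The trouble starts when software infers them from sequence and we assume that its general accuracy applies to our proteins. Relatives resemble one another, so a program that overlooks a helix in one may overlook it in hundreds. Profiles and a famous fold offer no guarantee. Labs disagree about how badly particular tools fare, which is why you would test several on known members of your own collection.

Now look at where her numbers came from. Every receptor has its own experimental structure, and she can follow the chain through the entire membrane region. No topology predictor supplied any of those counts, so there is no prediction error to be repeated down the column. Comparing programs or building a consensus would add nothing to what she can already see.

So yes, she can go ahead. She enters seven in each row, gives the structure's accession code beside it, and states in the legend that the helices were counted from experimental structures.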